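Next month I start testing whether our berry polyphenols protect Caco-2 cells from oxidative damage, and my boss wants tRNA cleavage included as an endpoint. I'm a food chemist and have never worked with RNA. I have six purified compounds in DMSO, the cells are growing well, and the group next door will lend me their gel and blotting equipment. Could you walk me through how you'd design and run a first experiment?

I'd use a northern blot, with menadione as the oxidant. It both frees tRNA-cutting enzymes from their inhibitor and blocks RTCB, which probably reseals cut tRNA. Peroxide alone may give few halves, and arsenite cleavage can persist despite antioxidants, hiding protection. This may not hold in Caco-2, so check with a pilot before testing compounds.

1. Grow cells to 80% confluence in six-well plates. Try 25, 50 and 100 µM menadione for two hours, with and without the antioxidant N-acetylcysteine (NAC, 5 mM). Include vehicle, NAC alone and, as a blot control, 500 µM sodium arsenite (toxic, so follow local handling rules).

2. Rinse, add 1 mL TRIzol per well and extract in a fume hood. Use gloves and RNase-free supplies, and store RNA at −80 °C.

3. Run 5 to 10 µg on a 15% urea polyacrylamide gel, transfer to positively charged nylon and UV crosslink.

4. Hybridize with a published, biotinylated 5′ tRNA-Gly probe and detect with streptavidin chemiluminescence. Quantify halves (30 to 35 nucleotides) relative to intact tRNA (about 75), using unsaturated exposures.

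5. Choose the lowest dose giving clear halves with about 80% viability, adjusting dose and time if needed. NAC should prevent them, but also reacts with menadione, so confirm with a non-thiol antioxidant.

6. Pretreat overnight with each compound at 10 µM, keeping DMSO at 0.1% throughout. Test vehicle and compounds with and without oxidant, on three separate days.

Wash the compounds off before stressing, because polyphenols can generate or consume peroxide in medium. Measure viability by ATP, since they can reduce MTT directly. Fewer halves with better survival supports protection.

Before next month, practise one extraction and gel with your neighbours, looking for sharp tRNA bands.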